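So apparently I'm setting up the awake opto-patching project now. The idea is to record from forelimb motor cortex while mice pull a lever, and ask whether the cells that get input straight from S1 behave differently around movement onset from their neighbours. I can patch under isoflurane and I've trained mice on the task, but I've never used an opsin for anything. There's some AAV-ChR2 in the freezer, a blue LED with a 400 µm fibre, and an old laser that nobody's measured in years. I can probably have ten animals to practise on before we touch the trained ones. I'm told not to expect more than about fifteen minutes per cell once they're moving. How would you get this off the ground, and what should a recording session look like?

I'd classify cells by their short-latency response to stimulating S1 axons, and validate that criterion in the practice mice, since fifteen minutes won't accommodate both behaviour and pharmacology.

Check that the virus isn't Cre-dependent, and check its serotype, because AAV1 in particular can spread beyond the intended cells. Inject about 100 nl at each of two depths in forelimb S1 and wait three to four weeks. Use the LED, provided a power meter shows about 20 mW at the tip, since weaker light can delay direct responses. The laser is only worth reviving if that falls short.

I'd divide the ten animals like this:

- Use two to check field responses and histology. Labelled cell bodies in neighbouring M1 would undermine the experiment.
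- Use five to measure latencies under anaesthesia, then apply 1 mM TTX to the surface and retest once current injection no longer evokes spikes. With strong light in vivo, direct EPSPs persist without the 4-AP used in slices, while indirect ones vanish. Choose the pre-drug latency that best separates them, working towards about 15 cells. If nothing persists, check light and expression before adding 4-AP.
- Use three to practise awake patching, after several days of habituation.

For a real session, make a small craniotomy beforehand, allow recovery and seal it with silicone. Then work in this order:

- Stabilise the surface with agarose, position the fibre over M1 and confirm a field response.
- Patch with potassium gluconate and biocytin, keeping the lever unavailable until break-in so the mouse stays motivated.
- Spend thirty seconds checking access, then one minute delivering 20 to 30 pulses of 2 ms during stillness, at the calibrated power.
- Collect lever pulls without stimulation for the remaining time, aiming for at least twenty, and repeat the light test if the cell survives.

Reliable onsets within your cutoff (expect roughly 5 ms) with little jitter count as putatively direct, provided the calibration groups separated well. An onset under a millisecond suggests ChR2 in the recorded cell or a light artefact, which you can distinguish by flashing again after withdrawing. Only trust negative cells where the field or neighbouring cells respond.

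Expect one or two usable cells on a good day, and use a blue masking light from training onwards so the flash doesn't become a cue.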